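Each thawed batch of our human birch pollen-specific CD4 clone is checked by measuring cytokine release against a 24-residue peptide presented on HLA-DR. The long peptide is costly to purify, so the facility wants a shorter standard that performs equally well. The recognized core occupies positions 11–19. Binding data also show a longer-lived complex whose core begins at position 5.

**Preparing the shorter standard**

1. Begin at position 7, four residues before the first core position, P1. Keep 7–10 native. Starting at 9 would retain the conserved backbone hydrogen bonds, but the two residues lost can contribute severalfold to potency.
2. Do not cut further to disable the other register. Its P1 is already gone, and its slow dissociation does not prove that it competes.
3. Leave the core unchanged, since stronger anchors can improve binding while spoiling recognition.
4. Order versions starting at 7, 8 and 9, plus a 7-start control with glycines at 7 and 8. Match the parent's C-terminus and terminal chemistry. The control separates length from side-chain effects, as glycine may restore only part of the activity.
5. Titrate all four beside the parent and fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). A single high dose can hide lost potency.
6. Approve a version only if EC50 and maximum both hold across repeat runs. Support for the four-residue flank comes from one mouse allele and mainly one epitope, so this clone may tolerate less.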